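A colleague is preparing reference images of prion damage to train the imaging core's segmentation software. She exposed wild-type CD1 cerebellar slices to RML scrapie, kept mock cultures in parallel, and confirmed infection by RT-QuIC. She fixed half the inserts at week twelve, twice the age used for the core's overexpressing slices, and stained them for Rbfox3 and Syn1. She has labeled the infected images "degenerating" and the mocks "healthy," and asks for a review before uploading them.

Doubling the endpoint for overexpressing tissue is a common shortcut, but it stops wild-type cultures two to three months too soon. They track the live mouse's course fairly closely. Prion load is near its ceiling by week 11, whereas neurons and synapses show measurable loss from around week 20. Her infected images probably contain little visible degeneration, so the software could learn staining artifacts.

She should relabel them by infection status and age, and keep the remaining inserts going. Well-maintained slices can reach 24 weeks, although a backup batch is prudent. She should harvest on days 140 and 168, using day 168 as the main source of images and fixing mocks each time.

For each slice, she should average Rbfox3 and Syn1 stained area across three confocal projections of the granule layer. The label "degenerating" is justified only when infected slices fall below their age-matched mocks. Positive RT-QuIC cannot establish that, and glial staining is an unreliable early guide.

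The onset is not firmly established, so she should also quantify her week-twelve images for subtle loss.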